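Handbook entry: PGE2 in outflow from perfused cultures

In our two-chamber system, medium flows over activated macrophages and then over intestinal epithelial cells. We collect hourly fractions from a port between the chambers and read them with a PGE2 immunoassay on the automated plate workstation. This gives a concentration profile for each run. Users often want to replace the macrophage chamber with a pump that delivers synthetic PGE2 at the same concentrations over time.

Program the pump from isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS) values. Macrophage outflow carries other cyclooxygenase products, just as static culture medium does. Antibody binding to these is the likely reason immunoassays can overreport PGE2.

1. Clear fractions of cells, split them and snap-freeze at once. This preserves equivalent material for both assays.
2. Spike a known quantity of PGE2-d4, about 2–3 ng per mL, before extracting. The label then suffers the same losses as the analyte.
3. Recover the lipids with acidified isopropanol and hexane, then hexane, then chloroform and methanol. Combine and dry the organic phases, and take them up in 100 µL methanol to concentrate the sample.
4. Verify with authentic standards that the C18 column resolves PGE2 from PGD2. This is essential, because they share a transition and would otherwise be counted together.
5. Acquire m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4 in negative mode. Reject peaks with signal-to-noise below five or fewer than seven points, since they integrate unreliably.
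6. Run medium blanks and known PGE2 spikes to reveal background and confirm accuracy.
7. Obtain nanograms from the PGE2/PGE2-d4 area ratio using that batch's standard curve. Divide by the milliliters extracted and multiply by 2.84 to set the target in nM.
8. Divide each immunoassay value by its LC-MS/MS partner, covering early and late fractions. The bias has not appeared in every lab, and ratios near one support the kit in our system. Repeat this for new cells or stimuli, because the lipid mixture can change.

Without LC-MS/MS access, record the profile as immunoreactive prostaglandins, a probable upper estimate of PGE2. Test threefold reductions spanning about a hundredfold, and make no claim to have matched the exposure. The immunoassay can still track overall output, though it may mislead when a treatment shifts synthesis between prostaglandins.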